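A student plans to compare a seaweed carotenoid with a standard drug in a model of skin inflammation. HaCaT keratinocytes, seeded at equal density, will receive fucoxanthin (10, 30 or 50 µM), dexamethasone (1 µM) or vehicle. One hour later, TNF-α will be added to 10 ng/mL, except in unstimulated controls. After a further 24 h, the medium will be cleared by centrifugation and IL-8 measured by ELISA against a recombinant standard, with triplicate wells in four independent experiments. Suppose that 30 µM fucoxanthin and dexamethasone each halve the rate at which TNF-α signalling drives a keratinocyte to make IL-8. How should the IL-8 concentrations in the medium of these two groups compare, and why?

The halving applies to each cell, whereas the ELISA measures IL-8 accumulated from the whole well. Concentration therefore depends on output per cell, the number of secreting cells, time and medium volume. Seeding, time and volume are matched, but fucoxanthin at tens of micromolar can slow growth or cause apoptosis in some cell lines, so it is worth asking whether fewer cells would pull its reading below that of dexamethasone.

To change the comparison substantially, the loss would have to be both large and early. TNF-α induces IL-8 within the first few hours, and IL-8 already secreted stays in the medium, whereas growth inhibition and apoptosis from a carotenoid generally build over a day or more. As a rough illustration, even losing a fifth of the cells steadily over the incubation would lower accumulated IL-8 by only about a tenth, turning 50% of the control response into 45%. That is comparable to ordinary variation between experiments. Rapid, extensive killing of an established HaCaT monolayer at 30 µM is unlikely.

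The two groups should therefore have about the same IL-8 concentration, each roughly midway between the unstimulated control and TNF-α with vehicle. If those controls read 100 and 2,100 pg/mL, for example, both treatments would give about 1,100 pg/mL. The compounds differ in dose and may act at different steps, but similar numbers of cells secreting at the same rate for the same time release similar amounts.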